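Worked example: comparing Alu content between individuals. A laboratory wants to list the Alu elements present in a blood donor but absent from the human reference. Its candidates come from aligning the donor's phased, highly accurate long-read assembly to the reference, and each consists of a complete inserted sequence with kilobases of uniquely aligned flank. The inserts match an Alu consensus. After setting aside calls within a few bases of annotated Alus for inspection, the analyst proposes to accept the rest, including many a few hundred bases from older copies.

A narrow margin around annotated Alus is the customary filter, and it falls short when insertions are inferred from reads that merely match a consensus. Reads from 7SL RNA loci can pass as Alu, which calls for a 200 bp exclusion around those loci. Ordinary read pairs entering reference Alus can also imply distant insertions, which calls for a margin of one fragment length on pair-only evidence.

Here, however, the candidates come from an assembly. Each is a stretch of additional DNA observed whole between its two flanks. A nearby 7SL pseudogene aligns to its own reference counterpart and contributes no extra sequence. No position has been inferred from the spacing of mates, so the fragment length distribution is irrelevant as well. Wider masks would simply delete good calls.

The analyst should therefore proceed as proposed. Inspect the calls abutting existing Alus, where the alignment may be ambiguous. For the others, carry out the routine checks for a poly(A) tail and a target site duplication, assign a subfamily, and report the position and haplotype.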